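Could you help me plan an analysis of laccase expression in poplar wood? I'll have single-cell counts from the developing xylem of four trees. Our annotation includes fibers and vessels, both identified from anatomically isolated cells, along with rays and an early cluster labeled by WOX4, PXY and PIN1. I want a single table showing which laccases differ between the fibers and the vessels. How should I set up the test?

Use a standard pseudobulk comparison. Some labs, though not others, find early-cell and ray labels swapped in poplar wood, so those labels need checking when an analysis uses them or roots a trajectory. Your table uses only independently identified fibers and vessels.

Sum raw counts by tree and cell type, giving eight samples. Filter weakly expressed genes, normalize, and fit all remaining genes in edgeR or DESeq2 with tree and cell type as factors. Then extract the laccases and report their fiber-versus-vessel fold changes and adjusted P values.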